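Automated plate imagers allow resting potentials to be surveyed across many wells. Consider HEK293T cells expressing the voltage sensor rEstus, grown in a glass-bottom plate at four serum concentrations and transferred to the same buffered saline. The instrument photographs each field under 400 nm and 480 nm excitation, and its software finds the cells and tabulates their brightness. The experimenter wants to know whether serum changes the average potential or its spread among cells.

The natural first move is to divide the two intensities reported for each filled cell outline. However, cytoplasm that looks empty at 480 nm can contain sensor that shines at 400 nm, probably in acidic organelles. This pool ignores surface voltage and enlarges the denominator, so each cell appears depolarized by its own amount. Near −50 mV, a tenth more F400 means roughly 10 mV of error. Untransfected wells cannot supply a correction because they lack sensor.

Replace the filled outlines with narrow bands matching the bright rim at 480 nm. Display these on the 400 nm image and delete portions that touch internal spots or lack a distinct rim. From identical pixels, calculate R = (mean F480 − background480)/(mean F400 − background400), taking particular care over the 400 nm background. Conversion to millivolts requires voltage-clamped cells measured with matching bands, optics and buffered pH.

Support for this choice of region is qualitative, so test it on your imager by widening some bands inward. If R falls, keep them narrow.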